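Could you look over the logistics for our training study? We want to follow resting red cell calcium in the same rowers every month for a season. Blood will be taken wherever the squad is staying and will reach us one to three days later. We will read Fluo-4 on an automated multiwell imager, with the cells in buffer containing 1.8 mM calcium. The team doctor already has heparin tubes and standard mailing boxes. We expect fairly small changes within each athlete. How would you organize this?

Change the tubes and boxes first: use citrate-phosphate-dextrose-adenine (CPDA) at 4°C. Unchilled heparin sounds physiological, but the cells burn through their glucose and grow permeable to calcium. A distant training camp could then masquerade as a training effect. Unchilled EDTA has the same weakness. Arriving with fuel and sound membranes appears to be what counts, and a chelating anticoagulant makes little difference to the fresh signal.

Have the doctor fill each CPDA tube to its stated volume, and explain that ordinary citrate tubes contain neither glucose nor adenine. The whole blood should go straight into a refrigerator, then by express courier in a cooled box, with a spacer so that the packs cannot freeze it. Cooling or CPDA alone maintains the baseline for approximately 72 hours, which gives you some insurance against a warm van. Add blood from a healthy nonrower, handled the same way, to every box.

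On arrival, use glucose and calcium in both the washing and loading buffers. The signal may overshoot when calcium is restored, so follow it until it levels off and adopt that equilibration time for every well.

Record percent hemolysis too, using 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin. If fragile cells are lost, the population you care about may go with them.

Rehearse all this before the season. The advice has a narrow basis in microscopy after simulated transport, and other groups' findings are mixed, so verify it on your imager. Read blood from rowers and controls immediately and after 24, 48 and 72 hours of chilled storage with occasional shaking. Express each result as stored signal divided by the same person's fresh signal. Accept a transit time only if its drift is small compared with the seasonal change you hope to detect. Otherwise, measure at the camp or bring the rowers to you.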